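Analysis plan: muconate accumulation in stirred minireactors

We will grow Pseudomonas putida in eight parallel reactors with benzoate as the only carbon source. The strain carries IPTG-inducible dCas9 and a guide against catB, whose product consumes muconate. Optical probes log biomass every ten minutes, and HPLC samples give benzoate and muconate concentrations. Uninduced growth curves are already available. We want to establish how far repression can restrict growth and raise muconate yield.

The primary condition will receive IPTG in early exponential growth on benzoate. Dosing at inoculation seems more thorough, but can leave the minimum growth rate nearly twice as high, possibly because weakly repressed cells take over during lag.

We will dose once ln(blank-corrected biomass) rises linearly, while biomass is still below one eighth of the uninduced plateau. This leaves over three doublings to dilute existing CatB. Two reactors each will be assigned to this schedule, the same dose at inoculation, no inducer, and a non-targeting strain induced during growth. Runs will last at least 24 hours.

Growth rate will be the slope of ln(blank-corrected biomass) against time in short sliding windows, since a whole-curve fit conceals a delayed response. We will compare the post-induction minimum with the pre-induction rate and with the non-targeting strain at matching biomass, to exclude benzoate exhaustion. Yield will be moles of muconate formed per mole of benzoate consumed.

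Evidence for the timing benefit is narrow, so the reactors dosed at inoculation will test whether it applies to catB.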